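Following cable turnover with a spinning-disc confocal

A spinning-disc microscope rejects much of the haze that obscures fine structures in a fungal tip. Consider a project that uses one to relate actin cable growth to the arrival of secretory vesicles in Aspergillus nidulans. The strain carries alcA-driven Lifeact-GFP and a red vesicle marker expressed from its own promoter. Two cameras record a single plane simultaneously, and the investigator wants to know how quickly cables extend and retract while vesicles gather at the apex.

The accuracy of this experiment is largely settled when the medium is chosen. Lifeact stabilizes the filaments it binds, possibly by competing with native actin-binding proteins, and better optics cannot undo that. Glycerol is the conventional way to obtain moderate alcA expression, yet it supplies enough Lifeact to cut elongation to about a sixth of normal and to triple cable length. Colony size gives no warning.

The remedy is to supply an inducer and a repressor together. Minimal medium containing 2% threonine and 0.01% glucose holds expression below the glycerol level, leaving cables faint but much closer to normal in behavior.

Begin by preparing several glucose concentrations around 0.01% in the chambers that will go on the microscope. Measure precisely, because threonine alone produces swollen, heavily branched hyphae, while 0.1% glucose leaves almost nothing to see. Select the lowest brightness at which cable ends can be followed. From then on, use the same inoculum, volume and incubation period, since glucose consumption may alter expression.

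Next, grow the hyphae overnight at 28°C and image them in that medium at intervals of 100–200 ms for 30–60 s. Reject cables that leave the thin optical section, as they can appear to shorten. For the rest, calculate rate as change in length divided by elapsed time, treating extension and retraction separately, and record the length immediately before breakdown.

Finally, inspect the results. Tips should be normally shaped, with cables of roughly 2–5 µm changing length at 0.4–0.6 µm/s. Persistent networks or rates around 0.1 µm/s mean that glucose should be raised a little.

This formulation rests on sparse wide-field evidence and may leave cables somewhat long and slow. Verify it on the confocal with a separate alcA GFP-tropomyosin strain grown in 2% glycerol, which suits that marker. The reference must lack Lifeact, or it will report the same altered cables.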